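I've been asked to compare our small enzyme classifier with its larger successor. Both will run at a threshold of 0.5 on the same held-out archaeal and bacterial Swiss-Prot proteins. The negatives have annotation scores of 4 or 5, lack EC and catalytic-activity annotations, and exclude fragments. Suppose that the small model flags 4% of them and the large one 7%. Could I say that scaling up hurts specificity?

What makes these negatives negative? Only that something is missing from their paperwork. Wherever labels come from omissions, real cases sit among the supposed blanks, and a more sensitive instrument can look worse simply by finding more of them.

So the extra three points could be mistakes, or enzymes that the small model misses. Both rates probably run high, perhaps unequally, and I could end up rejecting the better model. High confidence wouldn't settle it, because models can be confidently wrong.

I can't equate missing EC and catalytic-activity annotations with being a nonenzyme, however well annotated the entry. Catalysis may show only in its name, family or Gene Ontology terms.

Before opening either set of predictions, I'll use those fields, with their qualifiers and cautions, to grade every negative as enzyme, likely enzyme, uncertain or supported nonenzyme. Then I'll compare the models within each grade. If the extra calls concentrate in the two enzyme grades, label errors probably contribute to the gap. I'll report a loss of specificity only if the rate also rises among supported nonenzymes, and show whether adding the uncertain proteins changes that answer.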